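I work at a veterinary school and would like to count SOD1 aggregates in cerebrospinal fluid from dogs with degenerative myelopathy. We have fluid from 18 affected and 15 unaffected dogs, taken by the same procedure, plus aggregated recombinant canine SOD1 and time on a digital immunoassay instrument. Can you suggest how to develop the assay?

Most people would put one SOD1 monoclonal on both bead and detector, then optimise on the recombinant aggregates. But healthy SOD1 is a homodimer, so it can bridge two copies of that antibody and make unaffected dogs look positive. Aggregates in buffer would give no warning.

1. Coat the beads with an antibody that binds canine SOD1 whether folded or misfolded.
2. Obtain a detector against a separate, normally buried epitope that unfolding uncovers, and verify that it recognises the dog protein.
3. Test it beside the same-antibody design on fluid from at least ten dogs per group. Let this decide the matter: keep the pair that tells the groups apart and puts unaffected dogs near the blank, even if it loses on recombinant material.
4. Check that the difference persists after correction for total protein. Because unfolded monomers may count too, examine pull-downs by super-resolution microscopy for clusters larger than denatured monomer.

This reasoning is borrowed from plasma p53. For canine SOD1 it is a hypothesis, which step 3 tests.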